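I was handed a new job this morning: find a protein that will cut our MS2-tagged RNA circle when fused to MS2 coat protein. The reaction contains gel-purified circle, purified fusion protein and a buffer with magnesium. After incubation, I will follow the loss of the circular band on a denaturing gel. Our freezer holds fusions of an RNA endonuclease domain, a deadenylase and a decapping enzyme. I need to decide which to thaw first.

My instinct is to match the enzyme to the substrate. That would mislead me if I were silencing a circle in mammalian cells, where tethered CNOT7 or DCP1A can strongly reduce protein output without a cap or tail to attack, possibly by recruiting other machinery. But my tube holds only purified components. There are no partners to recruit and no translation to repress, so the fusion must cut the RNA itself. I will thaw the endonuclease and run a time course, with coat protein alone and a hairpin-free circle as controls.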